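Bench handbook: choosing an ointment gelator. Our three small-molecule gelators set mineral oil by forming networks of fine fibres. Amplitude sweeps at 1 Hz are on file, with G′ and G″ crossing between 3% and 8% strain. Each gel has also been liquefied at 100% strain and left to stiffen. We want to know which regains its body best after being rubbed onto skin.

Rubbing imposes strains far above 100%. A fibrillar gel can flow at 100% and heal almost completely, yet barely recover from several hundred percent, probably because only severe strain breaks the fibres extensively. G″ exceeding G′ does not establish destruction.

1. Record a stable baseline, G′₀, at a probe strain linear for every gel, typically 0.01–0.1%, so that measuring causes no damage.
2. Apply 100% for 3 minutes, then probe for 30. Repeat in 100% increments to 700% to find where healing fails.
3. Calculate 100 × recovered G′ / G′₀, because dividing by the previous cycle conceals cumulative loss.
4. Cycle fresh samples three times at 100%, 700% and any strain that halved recovery, to separate amplitude from history. Break for 10 minutes and rest for 50, extending all rests if G′ keeps rising.
5. Inspect the edge and confirm losses with roughened plates, since slip mimics damage.
6. Report mild and severe recovery with their conditions, favouring the severe result for ointments.

The 700% limit rests on little evidence, so adjust it using your own curves.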